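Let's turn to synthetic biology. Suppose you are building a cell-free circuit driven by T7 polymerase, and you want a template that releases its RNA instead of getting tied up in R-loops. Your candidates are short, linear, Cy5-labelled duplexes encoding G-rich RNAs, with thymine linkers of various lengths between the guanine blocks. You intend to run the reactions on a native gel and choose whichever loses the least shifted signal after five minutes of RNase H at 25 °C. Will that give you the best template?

It could give you one of the worst. Such templates yield two main R-loops: a slow one containing a DNA:RNA hybrid G-quadruplex, and a fast one whose quadruplex is all DNA. That brief digest removes only part of the fast band, and the shorter the linkers, the more stays put. A design rich in R-loops can thus lose little signal and win your contest.

First establish which bands are which. Transcribe with ITP and GMP in place of GTP, and both are absent. Use 7-deaza-GTP and GMP, and only the slow one is suppressed. Untranscribed DNA folded into a quadruplex gives you a marker well beneath the pair.

Now image the enzyme-free lane, exciting Cy5 directly. Add the two bands, divide by all the DNA signal in that lane, and multiply by 100.

Different labs get different digestion results, so check your own, including 15 to 30 minutes at 37 °C, which can finish the job. If both bands go, subtraction is valid under those conditions. Failing that, choose the template with the lowest percentage before digestion.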